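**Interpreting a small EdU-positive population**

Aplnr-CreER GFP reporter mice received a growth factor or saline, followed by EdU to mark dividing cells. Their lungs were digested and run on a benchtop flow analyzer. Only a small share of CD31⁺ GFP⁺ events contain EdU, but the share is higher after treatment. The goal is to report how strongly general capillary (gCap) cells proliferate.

Establish which cells are dividing first. This gate is only gCap-enriched: arteries and veins hold about 4% of labeled cells in tissue, enough to account for a rare response. Imaging may undercount tiny vessels, and their share in suspensions is unknown. Adding GPIHBP1 is no safeguard, because venules can share capillary markers. Try a CD157⁻ Kit-high gate, validating it in both groups by sorting and checking for loss of Slc6a2 and Gja5. Because activated gCap cells may lose Kit, also locate EdU⁺ GFP⁺ cells in sections.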